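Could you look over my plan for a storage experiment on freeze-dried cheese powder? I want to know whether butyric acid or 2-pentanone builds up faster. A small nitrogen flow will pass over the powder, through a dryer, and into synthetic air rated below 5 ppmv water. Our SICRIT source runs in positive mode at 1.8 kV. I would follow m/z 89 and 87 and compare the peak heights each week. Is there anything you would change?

The natural first move is to read those two heights as amounts of intact acid and ketone. In gas this dry, that would mislead you. Small ketones mostly fragment, while short-chain acids also fragment but keep more MH⁺, so fragmentation would tilt the comparison towards the acid.

Remove the dryer and humidify the carrier, leaving the powder in its dry nitrogen. Send 850 sccm of air through pure water, in about 1100 sccm total, and allow at least 8 minutes. You will get more total ion current and mainly intact protonated molecules.

Check your setup with a blank and 2-hexanone, scanning from m/z 10. Run humid, dry and humid again at fixed settings, and look for m/z 101 to yield reversibly to 45 and 55.

Calibrate each analyte separately, since their responses need not be equal. Keep humidity the same for standards and samples every week. I can't put a figure on the precision this buys, so repeat a standard each session. Then compare calibrated concentrations from humid runs.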